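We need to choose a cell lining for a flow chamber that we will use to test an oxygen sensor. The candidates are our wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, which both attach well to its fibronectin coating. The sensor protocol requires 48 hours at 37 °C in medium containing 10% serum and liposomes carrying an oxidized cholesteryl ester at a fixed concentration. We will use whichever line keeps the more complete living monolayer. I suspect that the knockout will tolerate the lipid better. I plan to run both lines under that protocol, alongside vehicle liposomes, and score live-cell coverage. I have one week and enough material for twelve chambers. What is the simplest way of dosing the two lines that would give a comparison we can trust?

The obvious design is to give both lines the protocol's fixed liposome concentration, so the question is whether anything would make that misleading.

The knockout might take up or hydrolyze less of the ester, since TFEB and TFE3 regulate lysosomal function. It could then look tolerant simply because it receives a smaller internal dose. That would matter for a claim about mechanism, but you want whichever lining survives this medium, for whatever reason. Matching internal doses would take you away from the conditions of use.

Serum could bind the lipid or transfer it to lipoproteins, changing its availability. However, the sensor protocol requires the same 10% serum, so that belongs in the test. Likewise, one line might cover its losses by dividing faster, but that still delivers the living monolayer you need.

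Could poor coverage reflect something other than the oxidized lipid? Both lines attach well to fibronectin, and your vehicle chambers will reveal whether either fares badly over 48 hours with flow and carrier alone. A dose series might show the ranking reversing elsewhere, but it would spend your replicates on concentrations you will never use.

None of this argues against your plan. Dose both lines identically, at the protocol concentration, from one liposome preparation, starting with confluent monolayers and using the protocol's volume and flow for 48 hours at 37 °C. Two lines, two treatments and three chambers each give 2 × 2 × 3 = 12 chambers. Choose on absolute live-cell coverage in the oxidized-lipid chambers, using the vehicle results to interpret any loss.

I am confident this comparison answers your practical question, although three chambers per group will resolve only a clear difference. I am much less sure that the knockout will win, and lean slightly toward the wild type, because these factors also help cells recover from lysosomal damage.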